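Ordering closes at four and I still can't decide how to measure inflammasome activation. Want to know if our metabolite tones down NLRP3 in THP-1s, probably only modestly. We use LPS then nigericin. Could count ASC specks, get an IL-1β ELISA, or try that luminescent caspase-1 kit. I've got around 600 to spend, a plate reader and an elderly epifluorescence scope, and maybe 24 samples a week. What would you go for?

I'd order the IL-1β ELISA. It's quantitative enough for a modest effect and suits your plate reader. An uncoated antibody-pair kit should give you several plates within budget, and 24 samples in duplicate fit on one with standards. Check whether plates, buffers and substrate are included, and spend the remainder on an LDH assay and some MCC950 as your positive control for inhibition.

Titrate nigericin first, because a maximal dose can hide a small effect. With PMA-differentiated, rested cells, try 100 ng/ml LPS for three hours, then 2.5 to 10 µM nigericin for 45 to 60 minutes, and choose a roughly half-maximal dose. Test a few supernatant dilutions too, as neat samples often overshoot the curve.

Add the metabolite after priming, about 30 minutes before nigericin, to focus on activation, alongside vehicle and 1 µM MCC950. Match the pH if it's acidic. If it needs longer pretreatment, measure TNF too, to catch effects on priming. Use triplicate wells on at least three separate days, running LDH fresh and freezing the remaining supernatant.

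The caspase-1 kit is a good follow-up to confirm that a hit reflects less caspase activity, but would quickly eat your budget. ASC specks help place the effect further upstream, and your scope should manage them, but counting 24 samples weekly is a slog.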